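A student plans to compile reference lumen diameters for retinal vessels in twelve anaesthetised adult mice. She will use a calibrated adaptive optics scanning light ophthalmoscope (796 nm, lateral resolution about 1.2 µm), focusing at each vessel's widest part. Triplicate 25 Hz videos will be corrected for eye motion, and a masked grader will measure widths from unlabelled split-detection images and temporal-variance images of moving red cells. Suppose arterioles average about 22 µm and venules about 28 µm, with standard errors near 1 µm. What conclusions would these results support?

The obvious reading is that these mice have arteriolar lumens of about 22 µm and venular lumens of about 28 µm, each with a 95% confidence interval of roughly ±2 µm. The 6 µm difference is about four times its standard error, treating the means as independent.

Could imaging moving red cells miss enough plasma beside the wall to undo this? The cell-free layer would need to stay several micrometres thick on each side. In vessels this size it is roughly 1–2 µm at any instant, and a variance image accumulates the outermost excursions of cells over many frames, narrowing the unseen gap. The remaining shortfall should be around 1–2 µm in total, near the optical resolution, and in the same direction for both vessel types. Split detection also shows the wall itself, giving a boundary that does not depend on cell motion.

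The straightforward reading holds. The results support reference diameters of about 22 and 28 µm, with venules roughly a quarter wider, for the sampled vessels in adult mice under this anaesthetic.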